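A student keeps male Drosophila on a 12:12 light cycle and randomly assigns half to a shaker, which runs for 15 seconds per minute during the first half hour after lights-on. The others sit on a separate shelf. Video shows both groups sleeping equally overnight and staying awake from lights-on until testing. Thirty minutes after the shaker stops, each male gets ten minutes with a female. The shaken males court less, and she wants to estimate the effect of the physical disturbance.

Write mean courtship, in a simple bookkeeping model, as C = B − M − S. Here B is the undisturbed level at the test hour, M is the reduction from mechanical disturbance, and S is the reduction from lost sleep. Testing both groups together cancels B, leaving

C(control) − C(shaken) = M + S.

When shaking displaces many hours of sleep, this is one equation with two unknowns. S tends to be small after a single night ending at dawn, but large after sixteen hours. Separating the terms then calls for another group, given equal total shaking in a shorter window with the same endpoint, so that M approximately cancels.

Here, however, the shaker ran while even the controls were awake, and the preceding night's sleep was equal. No sleep was displaced, so S = 0 and

C(control) − C(shaken) = M.

The ordinary two-group comparison is therefore right. She should calculate the fraction of the assay each male spent courting, subtract the group means, and report that difference with a confidence interval as the effect of this disturbance.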